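Shine a laser through a vaccine antigen fused to a self-assembling peptide, and the scattered light may reveal no particles. You might drop that candidate. Yet it can raise far more antibody than the plain antigen, possibly because it assembles weakly in tissue, although the explanation is unsettled.

Or put DNA from coffee roots in a spectrophotometer. The purity ratios may be dreadful, and still a soil-kit extract can give a good fungal PCR band, since what absorbs ultraviolet light needn't inhibit polymerase. In both examples, we let an optical reading rule on whether something works, and it turns away things that work without looking the part.

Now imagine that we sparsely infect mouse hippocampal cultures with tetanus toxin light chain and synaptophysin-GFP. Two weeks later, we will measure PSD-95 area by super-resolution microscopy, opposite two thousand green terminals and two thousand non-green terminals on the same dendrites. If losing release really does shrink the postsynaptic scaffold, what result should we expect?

Our optical reading is fluorescence, and the work being done is the cutting of VAMP2. One enzyme molecule can cut many targets, so a terminal can be silent with no visible reporter. That terminal is our overlooked vaccine or usable extract, except that we go on to use it as a control. Expect too small a difference, perhaps an apparent null. With a fraction f of controls silenced, we recover about (1 − f) of the true effect, however many synapses we measure.

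We don't know f in advance, and being stricter about GFP won't pick out the active neighbors. So we give sister cultures a matched reporter-only virus, on the same day and just as sparsely. We confirm with evoked FM dye loading that green terminals recycle vesicles in those cultures and fail to in the toxin cultures. Then we compare green synapses with green synapses, counting coverslips as our replicates.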